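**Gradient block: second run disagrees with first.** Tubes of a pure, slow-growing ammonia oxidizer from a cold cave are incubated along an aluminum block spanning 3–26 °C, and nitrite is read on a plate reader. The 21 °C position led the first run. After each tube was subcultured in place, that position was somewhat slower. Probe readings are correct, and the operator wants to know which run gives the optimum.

**Possible cause:** Neither run may give it. Such organisms can start fastest at an unsustainable temperature and still be slowing in the third passage.

**Remedy:** Continue the leading position, adjacent positions and a stock-temperature control for three passages or more, with fixed dilution and nitrite at transfer. Plot each ln(nitrite) slope against passage number. Exclude positions that keep losing ground to the control, and call the fastest remaining one the optimum. Reserve roughly a year for the cold positions.

**Caution:** This behavior is sparsely documented, so let your plot confirm the diagnosis.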